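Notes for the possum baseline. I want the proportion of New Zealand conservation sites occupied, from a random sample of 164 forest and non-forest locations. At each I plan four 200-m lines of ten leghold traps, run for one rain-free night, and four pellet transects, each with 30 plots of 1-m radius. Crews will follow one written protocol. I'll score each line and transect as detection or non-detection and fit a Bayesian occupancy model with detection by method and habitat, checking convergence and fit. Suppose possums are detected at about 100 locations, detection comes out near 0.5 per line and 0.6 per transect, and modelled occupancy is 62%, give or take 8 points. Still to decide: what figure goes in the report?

An occupancy model uses the pattern of hits and misses among repeat surveys at a location to estimate how often possums are missed when present. It then adds the occupied locations that probably went undetected to those where possums were found. The size of that correction depends on the chance that all eight surveys fail.

With detection of 0.5 per line, four lines all miss about 6% of the time. With 0.6 per transect, four transects all miss about 2.6% of the time. If the surveys are independent, both methods fail at fewer than 0.2% of occupied locations. The raw proportion, 100 of 164 or 61%, should therefore sit very close to the modelled value, and it does.

The assumption worth weighing is that detection is similar across occupied locations, since a single night of trapping could miss sparse populations. Habitat terms absorb some of that variation, and pellets accumulate over many nights, so they do not depend on that night's activity. As a rough check, suppose a fifth of occupied locations had only half the estimated detection rates. All eight surveys would fail at about 8% of those, losing one or two locations, or about one percentage point. Shifting the estimate beyond its interval would take a large group of almost undetectable populations, and nothing here points to one.

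The uncertainty is also the size I would expect. Sampling 164 locations at this proportion gives a 95% margin of roughly 7.5 points, so nearly all of it comes from the number of locations. Because they were chosen at random, the estimate applies to the conservation sites from which they were drawn.

The report will say that possums occupy an estimated 62% of conservation sites, with a credible interval of about 54% to 70%, alongside the observed 61% and the detection probabilities for both methods.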